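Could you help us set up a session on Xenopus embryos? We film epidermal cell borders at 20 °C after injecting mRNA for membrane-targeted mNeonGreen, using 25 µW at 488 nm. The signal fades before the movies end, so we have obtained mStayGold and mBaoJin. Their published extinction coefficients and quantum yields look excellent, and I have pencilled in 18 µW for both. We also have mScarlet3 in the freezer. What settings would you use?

I would measure each protein in your embryos before lowering anything. Purified-protein figures leave out how much protein folds, matures and persists in the animal. In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, mStayGold merely equals mNeonGreen at 488 nm, mBaoJin is dimmer, and StayGold-E138D gives about half the signal. Even a conservative reading of the specifications can leave you with half the power you need. The benefit to expect is slower fading.

Those benchmarks come from one confocal system, and frogs at 20 °C may rank the proteins differently, so calibrate as follows.

1. Give both candidates and mNeonGreen the same membrane tag and codon optimisation.
2. Co-inject each at the one-cell stage with identically tagged mScarlet3 mRNA, which corrects for uneven delivery. The zebrafish dose is about 40 pg of each, so adapt it for frogs and then hold it constant.
3. At your filming stage and temperature, image about 20 embryos per construct, three fields each, without changing any settings.
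4. Subtract the laser-off background from each channel and divide mean green by mean red. Average the fields within each embryo, then compare constructs with Kruskal–Wallis and Dunn's tests.
5. Calculate B as the candidate's mean ratio divided by that of mNeonGreen, using 1 if they are indistinguishable. Below saturation, set the power to 25 µW divided by B. A B of 0.5 would call for 50 µW.
6. Confirm that this setting gives your usual raw intensity and clear borders.
7. Record several hundred frames in triplicate at several powers, and normalise each series to its starting intensity. Compare fading at matched initial signal, because equal power flatters a dim protein. Note the power after the objective and the scanned area, since quartering that area quadruples average irradiance.

The fifth step matters most. If your ranking resembles the zebrafish one, choose mStayGold and stay at 25 µW.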